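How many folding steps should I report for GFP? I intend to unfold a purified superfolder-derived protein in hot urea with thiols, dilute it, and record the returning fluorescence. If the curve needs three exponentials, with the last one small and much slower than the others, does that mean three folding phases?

A recovery curve rises whenever a molecule becomes fluorescent, whether by folding or by completing its chromophore chemistry, called maturation. In a purified superfolder-derived GFP and its colour variants given your treatment, roughly 10–20% of the regained signal arrives at the maturation rate.

Measure that rate before counting steps. Heat a second aliquot, at 5 µM protein, in the same denaturant plus 5 mM dithionite to reduce the chromophore. Dilute both samples 100-fold into aerated buffer at 25 °C and record for two hours, or longer if they keep rising. Fit the reduced sample to F = A[1 − exp(−kt)]. If its rate k matches your distinct last phase, report two folding phases plus probable maturation. If the rates differ, exclude aggregation and drift, then keep all three.

**Comment:** Will that definitely give me an answer for my protein?

**Reply:** No. Fast maturation, around 0.1 min⁻¹, can overlap folding, and matching rates won't separate them. Run the aliquot, and leave any overlapping phase unassigned.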